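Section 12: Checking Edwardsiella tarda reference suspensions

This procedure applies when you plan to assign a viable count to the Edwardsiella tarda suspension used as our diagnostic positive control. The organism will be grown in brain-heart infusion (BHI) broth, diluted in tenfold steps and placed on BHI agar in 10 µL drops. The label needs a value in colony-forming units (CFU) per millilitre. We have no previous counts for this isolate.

A plate count works only when cells grow into distinct colonies, and good growth in broth does not guarantee this. The related Edwardsiella ictaluri CIP 81.96 forms uncountable patches on plain BHI agar, yet gives countable colonies when the agar contains the enzyme catalase. If our isolate shares that trait, plain plates will give no usable value.

1. Split one batch of autoclaved agar, so that batch differences cannot confuse the comparison.
2. Add filter-sterilized bovine liver catalase to half at 100 U/mL. Cool the agar to 45–50 °C first, because heat destroys the enzyme.
3. Pour promptly and dry both sets equally, since wet surfaces let colonies merge.
4. Spot the same dilution series on both. This is the essential step, because it shows whether catalase helps this isolate.
5. Incubate together, reading the next morning and at 48 hours to catch slow colonies.
6. Multiply mean colonies per drop by the dilution factor and divide by 0.01 mL to obtain CFU/mL.

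Keep plain agar if both sets give equal numbers of distinct colonies. Adopt catalase if it improves separation or numbers.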